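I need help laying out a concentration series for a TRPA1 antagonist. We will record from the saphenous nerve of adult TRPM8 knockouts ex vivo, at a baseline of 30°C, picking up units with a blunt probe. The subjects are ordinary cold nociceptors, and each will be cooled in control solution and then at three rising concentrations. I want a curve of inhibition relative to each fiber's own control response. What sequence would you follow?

Your usual search will do. I would hesitate if you were asking how much cold sensitivity the knockout retains overall, because a probe can miss fast-adapting fibers with about triple the ordinary spike output. I would then add a non-contact ice search in a warmer bath. But every point on your curve is an ordinary nociceptor divided by its own control, and unrecorded classes appear nowhere in that ratio.

1. Let the preparation settle at 30°C. Split filaments and probe until you have a single C-fiber with a clearly recognizable waveform.
2. Seal a ring around its field, so that cold solution and drug reach the same patch of skin.
3. Cool to about 7°C over 60 seconds, counting more than three spikes as a response. Ordinary responders fire over half their spikes in seconds 16–60.
4. Rewarm, wait a fixed interval and repeat. Average the two counts as the control.
5. Apply the lowest concentration for a fixed time and cool again, with the antagonist in the cold solution too. Repeat for the two higher concentrations, keeping the solvent level constant.
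6. Wash out and cool once more. If the unit stays silent, stimulate it electrically to make sure you have not lost the recording.
7. Put separate fibers through the same schedule with solvent only, since a gradual decline over repeated ramps would resemble increasing inhibition.
8. Calculate percent inhibition at each concentration as 100 × (1 − drug count ÷ control count). Plot it beside the solvent series, and account in the analysis for repeated measurements and for fibers that share a mouse.

Describe the result as the antagonist's effect on ordinary cold nociceptors in TRPM8 knockouts, and start recording with the probe and baseline you have chosen.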